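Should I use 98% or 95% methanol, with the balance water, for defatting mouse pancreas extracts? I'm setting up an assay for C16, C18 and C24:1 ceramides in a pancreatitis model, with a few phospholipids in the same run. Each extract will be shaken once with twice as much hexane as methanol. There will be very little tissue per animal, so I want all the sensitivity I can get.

The usual approach is to take 95% methanol and assume that ceramides follow the phospholipids, but they don't. In this partition, 5% water costs more than half the ceramide signal in the methanol layer relative to anhydrous methanol, while the major phospholipids look fine. At 2% water, you lose only about a quarter. The abundant ceramides behave alike, so switching to another of your chain lengths won't help.

There is a reason to keep some water. Triglycerides and cholesteryl esters go mostly into hexane without it, but some carry over into dry methanol, and 2% is enough to curb that.

For dried extract from about 3 mg of tissue, use 2 mL of hexane and 1 mL of methanol containing 2% (v/v) water. Vortex three times for 30 seconds each, spin at 5,000 rpm for five minutes, and take the bottom layer. If any pancreas is fatty, check the remaining triglyceride. Larger volumes or repeated partitions are the first things to try, with ceramide rechecked in both layers. Go with the 98%.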